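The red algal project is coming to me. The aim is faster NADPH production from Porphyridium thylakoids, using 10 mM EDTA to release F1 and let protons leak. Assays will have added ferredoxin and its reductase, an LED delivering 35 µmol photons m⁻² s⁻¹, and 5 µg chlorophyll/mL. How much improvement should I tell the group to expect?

The wash is chosen to dislodge a peripheral complex, and it has no way of telling which one I mean. Whatever is exposed and weakly anchored may go too. Microscopists meet this when staining leaves: detergent opens the cells to antibodies but can also remove the ARP2/3 complex, probably because ordinary fixative secures it incompletely. It then seems naturally scarce.

What else sits on my membranes? Red algae, like cyanobacteria, collect light with phycobilisomes perched on the thylakoid surface. Under so weak a lamp, losing those would eat into any benefit, and I might report that uncoupling is barely worthwhile.

The established case is Synechocystis, where EDTA removes the antennae as well as F1. Stimulation there sticks at about a third, but reaches about twofold once they are replaced. I'll tell the group that I suspect a muted gain, without promising either figure for an alga.

To find out, I'll blot for phycobiliproteins and F1 before and after stripping. I'll also purify the alga's own phycobilisomes and offer increasing amounts to washed, stripped membranes and controls, for 20 minutes in the dark, before pelleting. If antenna loss is responsible and they rebind, the stripped rate should climb towards that of reconstituted controls with 5 µM FCCP.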